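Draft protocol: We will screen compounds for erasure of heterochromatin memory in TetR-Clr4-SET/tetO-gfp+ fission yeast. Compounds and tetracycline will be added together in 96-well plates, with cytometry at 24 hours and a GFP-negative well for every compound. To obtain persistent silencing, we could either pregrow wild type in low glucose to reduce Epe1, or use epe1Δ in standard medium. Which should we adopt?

Comments: Fluorescent compounds are the usual nuisance, but your GFP-negative wells will reveal them.

The pregrowth is less innocent. A treatment meant to prolong a state can also change how well it forms, leaving less to erase. Here, poorly silenced cells would narrow the screening window, and slow division could pass for stable memory.

Low glucose, like git3Δ, weakens this reporter's silencing before tetracycline, for unknown reasons, despite increasing spreading at a native boundary. Dividing by the starting off fraction won't turn such cells into the equivalent of epe1Δ. I recommend these steps.

1. Use epe1Δ in standard glucose, which starts silenced and stays mostly off at 24 hours.
2. Fix the gate at the 99th percentile of GFP-negative cells.
3. Before dosing, compare the whole distribution with silenced wild-type and unsilenced controls.
4. Split that culture among the wells, and compare retention with vehicle controls by doublings as well as hours.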